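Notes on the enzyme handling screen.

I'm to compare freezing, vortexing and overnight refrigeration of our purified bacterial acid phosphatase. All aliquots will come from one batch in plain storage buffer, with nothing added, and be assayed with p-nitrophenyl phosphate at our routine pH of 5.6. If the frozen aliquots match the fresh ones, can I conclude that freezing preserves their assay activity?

This resembles clearing a candidate on a negative result from one condition, which misleads when its effect changes with conditions. In inhibitor screens, a ligand may stimulate an acid phosphatase at pH 5.6 yet inhibit it at pH 8, by an unknown mechanism, and so be wrongly discarded. But that takes a test ligand in the reaction. My treatments are physical and introduce none.

Matching rates would therefore support the conclusion. I'll run replicate aliquots at pH 5.6 with 15 nM enzyme and 1 mM substrate, quench timed samples in NaOH, and compare the blank-corrected slopes with those of fresh enzyme.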